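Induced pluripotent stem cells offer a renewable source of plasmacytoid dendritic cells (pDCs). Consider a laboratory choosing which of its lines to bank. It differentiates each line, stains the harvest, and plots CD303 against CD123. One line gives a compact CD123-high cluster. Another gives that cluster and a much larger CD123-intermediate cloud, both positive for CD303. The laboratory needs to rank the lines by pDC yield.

Before ranking, establish whether the intermediate cells keep their CD303 signal in human IgG combined with a commercial Fc blocker. Cultured myeloid cells can capture antibody nonspecifically, probably through CD64. Counting them inflates yield by about (high + intermediate)/high, potentially severalfold.

Familiar safeguards can fail. A fluorescence-minus-one control omits the offending antibody, a conventional block may change nothing, and other conjugates or Fc-engineered antibodies can also stick. Proceed as follows.

1. Divide each harvest among no block, the routine block, purified human IgG, an Fc blocker such as TruStain FcX, and IgG plus that blocker. For cyanine tandems, include IgG plus a monocyte blocker to suppress dye binding.
2. Begin with 2.5 µL of each blocker in a total of 50 µL. Titrate the IgG, since stocks differ.
3. Incubate for 15 minutes at room temperature and add antibodies without washing.
4. Gate live, lineage-negative, CD11c-negative cells. Record CD303 intensity and percent positive for each CD123 population separately.
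5. Adopt the condition giving the lowest intermediate signal with CD123-high staining preserved.
6. Report intermediate cells that lose their signal as CD303-negative. If staining remains, sort the subsets and measure CLEC4C mRNA before accepting it. If restaining is impossible, label it unverified and possibly nonspecific.
7. Divide CD123-high cells retaining CD303 by live cells to obtain frequency, and multiply by the viable harvest count for yield.

To check function, prime with IFN-β and IFN-γ for 24 hours, stimulate with CpG-A for 5–12 hours, and stain intracellular IFN-α. Expect a minority of high cells and hardly any intermediate cells to respond. Some intermediate cells may mature later, but that does not make them all precursors.

The supporting evidence is thin and comes from cord blood cultures, so repeat the comparison for each culture system and conjugate. Reassess gates after stimulation, which can lower CD123.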